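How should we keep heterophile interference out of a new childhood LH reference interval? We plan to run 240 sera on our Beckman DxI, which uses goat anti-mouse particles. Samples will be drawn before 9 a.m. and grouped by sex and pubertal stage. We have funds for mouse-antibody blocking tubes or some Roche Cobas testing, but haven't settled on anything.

Best answer: Mixing developmental stages is the usual worry, but your grouping covers that.

Look instead at the option of adding a cleanup reagent that the assay itself can bind. Such an additive can introduce errors of its own, and even occasional errors matter when you are estimating the extremes.

Your particles probably interact with the blocker's mouse antibodies. On this assay the errors run high, so your upper limit could be stretched until abnormal children look normal.

Blocking tubes leave most Beckman LH results about where they were, yet send a substantial minority up 2- to 40-fold, while the same treated sera hold steady on Roche. How often this happens in healthy children is uncertain.

Build the interval from untreated serum. Spend the money on Cobas measurements of untreated outliers, plus enough ordinary samples to establish the normal platform bias. Investigate pairs that disagree well beyond that bias before deciding on exclusions, and never substitute a value that rose after blocking.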